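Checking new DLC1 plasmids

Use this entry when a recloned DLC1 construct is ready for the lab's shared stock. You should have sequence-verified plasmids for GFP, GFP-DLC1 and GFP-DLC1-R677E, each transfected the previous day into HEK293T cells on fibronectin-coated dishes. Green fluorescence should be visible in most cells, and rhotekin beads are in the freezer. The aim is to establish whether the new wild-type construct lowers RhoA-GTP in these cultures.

A pull-down reports active RhoA summed over the whole cell, so it works whenever a regulator shifts that total. It can fail in primary endothelium, where DLC1 can block activation at the basal membrane and leave the total intact. That situation requires total internal reflection fluorescence imaging of a relocation sensor such as dT-2xrGBD. These cultures are HEK293T cells, in which DLC1 inhibition does show up in bulk, so use the ordinary pull-down.

1. Confirm that the dishes have similar density and transfection efficiency. Untransfected cells contribute RhoA-GTP and weaken the apparent effect.
2. Rinse with ice-cold buffered saline and lyse in cold, magnesium-containing pull-down buffer with protease inhibitors. Work quickly, because GTP hydrolysis continues after lysis.
3. Clear the lysates briefly in a chilled centrifuge, then match their protein amounts and volumes so that the binding reactions are comparable.
4. Reserve some of each lysate as input. Total RhoA can differ between constructs and must be measured separately.
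5. Rotate the remainder with equal amounts of rhotekin beads at 4 °C for the supplier's stated time. The beads capture the GTP-bound form.
6. Wash the beads in cold buffer to remove unbound RhoA, and elute in sample buffer.
7. Blot eluates and inputs for RhoA, keeping exposures below saturation. Probe the inputs for GFP too, so that poor expression is not mistaken for poor activity.
8. Divide captured RhoA by input RhoA, and express that ratio relative to the GFP dish. Keep both controls in the comparison, because the catalytically dead R677E mutant can act as a dominant negative.
9. Complete at least three independent transfections to distinguish an effect from handling variation.

Accept the plasmid if wild-type DLC1 consistently gives a lower ratio than both controls. That answers the question for these cells, and no further imaging is needed.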